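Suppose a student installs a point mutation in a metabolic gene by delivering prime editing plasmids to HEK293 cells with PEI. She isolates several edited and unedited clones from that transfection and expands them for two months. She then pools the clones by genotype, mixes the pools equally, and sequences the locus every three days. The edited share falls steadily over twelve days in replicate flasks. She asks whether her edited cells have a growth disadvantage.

**1. When can an edited fraction fall although the edit is harmless?**

Expect this after about 72 hours in unselected HEK293 cultures freshly transfected with PEI. Edited cells probably took up the most reagent and DNA, so they lag or die while others multiply. That situation calls for mixing sorted, recovered cells to test fitness, and for gentler delivery or a selectable editor to preserve yield. An integrated editor should use CAG rather than CMV, with its expression checked before low editing is blamed on the guide.

**2. Could delivery explain her decline?**

No. Both pools grew for two months before they met, so the stress of transfection had long passed. Her experiment already compares recovered cells. Because she reads DNA, reporter silencing cannot contribute either.

**3. How should she analyze the data?**

She should accept the ordinary reading that the edited cells are less fit under these conditions. With f as the edited cell fraction, the slope of ln[f/(1 − f)] against days estimates the difference in net growth rate. No delivery correction is needed.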